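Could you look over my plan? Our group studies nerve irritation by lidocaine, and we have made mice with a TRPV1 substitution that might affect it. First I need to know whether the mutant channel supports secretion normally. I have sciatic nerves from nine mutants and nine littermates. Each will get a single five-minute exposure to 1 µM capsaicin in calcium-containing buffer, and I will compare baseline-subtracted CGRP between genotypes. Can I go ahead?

Your stimulus is capsaicin, which at 1 µM releases CGRP through TRPV1, so your planned comparison is appropriate.

The concern in this field arises when lidocaine itself is the stimulus. It reports the channels well at 10 mM, but at 30 mM wild-type secretion wanes and a channel-independent process involving stored calcium brings the genotypes together. No lidocaine touches your nerves in this experiment, so that gives you no reason to alter anything.

Proceed as follows:

1. Equilibrate the nerves for 30 minutes at 32°C in carbogen-gassed synthetic interstitial fluid, pH 7.4, with 1.5 mM calcium.
2. Collect two five-minute resting samples, then the capsaicin sample, then a recovery sample. Keep the solvent concentration equal throughout.
3. Assay CGRP with both genotypes represented on each ELISA plate.
4. Take each nerve's capsaicin value minus its second resting value, and compare the groups using Mann–Whitney.

Read a lower mutant response in the usual way, as weaker capsaicin-evoked secretion. A comparable response indicates that the channel still supports secretion with this agonist.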